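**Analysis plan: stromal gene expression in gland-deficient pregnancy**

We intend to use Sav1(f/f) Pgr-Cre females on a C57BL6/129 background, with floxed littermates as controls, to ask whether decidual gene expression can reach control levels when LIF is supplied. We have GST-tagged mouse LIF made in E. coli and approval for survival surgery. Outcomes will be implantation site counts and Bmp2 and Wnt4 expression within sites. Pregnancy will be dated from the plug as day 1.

Most designs would inject LIF on day 4 and collect both genotypes together. That fails in these mutants, whose uteri respond weakly to progesterone and approach receptivity about a day late. Day 5 LIF restores attachment but leaves decidualization impaired. We will use induced diapause, which brings site numbers and decidual markers to the level of identically treated controls, although it has not been tested head to head with day 5 LIF.

Both genotypes will follow this schedule, with steroids dissolved in sesame oil:

1. Both ovaries will be removed on the morning of day 4.
2. Progesterone, 2 mg subcutaneously, will be given daily from day 5 through the day before collection.
3. On day 9, each female will receive 25 ng estradiol-17β subcutaneously and 50 µg LIF intraperitoneally.
4. Attachment will be scored on day 10, and decidualization in separate females on days 11 and 13.

We will treat the female as the unit of analysis and report site counts and decidual markers separately, each against controls from the same regimen and collection day.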